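Clumping can hide the very feature that an assay detects. Proteins with a lipid anchor normally move into a detergent layer, but aggregated ones partly remain in water and appear anchorless, probably because the lipid is buried. Unfolding them first restores the move. In general, a negative can mean inaccessible as well as absent.

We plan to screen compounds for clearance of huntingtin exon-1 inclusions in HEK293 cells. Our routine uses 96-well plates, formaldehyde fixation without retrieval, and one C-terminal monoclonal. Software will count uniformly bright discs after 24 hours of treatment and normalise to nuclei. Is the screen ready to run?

Not while detection of an aggregate hangs on one site, which packing may conceal.

| Anchor assay | Screen |
|---|---|
| Lipid | C-terminal epitope |
| Protein left in water | Dark inclusion centre |
| Scored as anchorless | Scored as cleared |

The software could reject rings and undercount. Unfolding is no model for the remedy here, since retrieval may alter the pattern being tested.

Huntingtin rings depend on the clone. Another antibody can fill them, suggesting that epitope availability differs between rim and core, for unknown reasons. Before screening, co-stain treated, vehicle and untransfected wells with a proline-repeat antibody from another host, testing several clones without retrieval. Compare central line profiles, then set the software to accept ringed or filled inclusions in either channel.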